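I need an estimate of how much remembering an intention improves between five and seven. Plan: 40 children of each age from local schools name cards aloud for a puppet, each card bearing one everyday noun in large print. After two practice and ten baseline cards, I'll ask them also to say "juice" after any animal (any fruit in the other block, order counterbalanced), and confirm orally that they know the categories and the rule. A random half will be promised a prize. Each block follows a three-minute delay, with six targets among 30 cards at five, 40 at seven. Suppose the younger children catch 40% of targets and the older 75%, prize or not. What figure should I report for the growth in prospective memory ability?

Card-naming tests of prospective memory for young children are built around pictures. They rely on naming being easy at every age, so that each child recognizes the target and has attention to spare for the intention. A miss can then reasonably be counted as forgetting.

These cards carry printed words, which lack that property. Many five-year-olds cannot read everyday nouns, or decode them laboriously, whereas most seven-year-olds read them fairly readily. A child who cannot read "horse" never encounters the animal cue, and one who struggles through it has less attention left for remembering "juice". The oral check establishes knowledge of the rule and categories, but says nothing about recognizing them in print. This difference is large enough to produce much or even all of the gap. The ineffective prize offers no reassurance, since a reward cannot make a child read.

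The unequal lists also matter, because targets make up 20% of cards at five and 15% at seven. That probably makes the older children's task slightly harder, but it is a smaller effect and cannot be assumed to cancel the reading difference.

No figure for growth in prospective memory can be recovered from this design. The 35 percentage points describe task performance, mixing literacy with memory, and probably overstate the memory gain. The cards should be replaced with pictures that both ages name almost perfectly, with list length and target spacing matched and naming checked on the baseline cards. Scoring only correctly read targets would not suffice, because the unequal effort of reading would remain.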